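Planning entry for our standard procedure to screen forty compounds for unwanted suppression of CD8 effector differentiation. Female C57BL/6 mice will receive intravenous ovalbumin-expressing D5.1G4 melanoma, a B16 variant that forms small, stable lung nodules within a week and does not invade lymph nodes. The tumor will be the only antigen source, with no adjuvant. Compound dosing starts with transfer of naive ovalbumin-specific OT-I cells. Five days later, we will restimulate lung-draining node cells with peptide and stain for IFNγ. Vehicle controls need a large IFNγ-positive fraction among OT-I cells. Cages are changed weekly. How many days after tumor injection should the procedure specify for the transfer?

We would normally let a tumor establish for a week or two before transferring OT-I cells. That habit suits growing tumors, whose increasing mass and cell death keep the draining node supplied with antigen, and it suits experiments that only need T cells to divide. We need more, because a suppressive compound can only show up against vehicle controls that make plenty of IFNγ.

Would established D5.1G4 nodules give us that? They stay out of the nodes, which spares us local suppression by invading tumor cells, but it also means that priming depends on dendritic cells carrying antigen from the lung. Small, stable nodules may shed little antigen and few danger signals, and we have no adjuvant to compensate. OT-I cells are sensitive enough to divide under those conditions without becoming effectors. So the mild behavior of this line doesn't make a late transfer safe.

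The injection itself is our best source of both signals. Most intravenous tumor cells die in the lung within the first day or two, releasing a pulse of ovalbumin and inflammatory debris. Loaded dendritic cells should reach the mediastinal node over roughly one to three days. Naive cells transferred on day one will home there within hours and meet that wave, whereas cells transferred after a week risk missing it. We don't need visible nodules, since our endpoint is in the node.

Could day one be too early in other ways? Tumor cells will have lodged before dosing begins, so effects on initial seeding should be minor. Five days allows several divisions and IFNγ competence, and although some effectors will have left, enough should remain to stain. Female hosts and weekly cage changes have no bearing on the interval.

We should specify transfer one day after tumor injection, with dosing starting then and nodes harvested on day six. We can be fairly confident that this gives a larger IFNγ-positive fraction than waiting for established nodules, though results on this timing effect differ between labs and the fraction's absolute size is less certain.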